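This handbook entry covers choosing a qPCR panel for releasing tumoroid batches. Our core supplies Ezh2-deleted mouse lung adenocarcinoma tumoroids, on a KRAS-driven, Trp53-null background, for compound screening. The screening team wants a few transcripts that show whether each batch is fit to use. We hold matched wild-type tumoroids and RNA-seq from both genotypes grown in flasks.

A panel copied from the flask results would reject good batches, because Hox genes induced in null monolayers stay silent in tumoroids.

1. Select markers from null versus wild-type tumoroid comparisons, since culture format changes which genes respond.
2. Do not require Hox induction, because those promoters retain H3K27me3 in null tumoroids.
3. Validate lineage genes such as Foxp2 instead, because they lose the mark and rise.
4. Confirm knockout by EZH2 and global H3K27me3 blots, which measure it directly.
5. Revalidate for other tissues, since this pattern rests on one model.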